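The activity trace of a refolded enzyme can start almost flat and then bend upward. A chaperone, or folding helper, keeps catching the subunits and postpones their assembly. Repeating the initial reading only makes an underestimate more precise, as it would for any process measured during its lag.

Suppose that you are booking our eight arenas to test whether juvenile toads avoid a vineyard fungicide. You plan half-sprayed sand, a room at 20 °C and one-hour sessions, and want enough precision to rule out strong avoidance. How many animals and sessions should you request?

Before counting replicates, notice that all of them would sample only the beginning of the response. Replication reduces scatter but preserves any bias from stopping early. Toads that have yet to settle resemble those unassembled subunits, and pull occupancy toward 50%. You could confidently dismiss a product on which they would spend only a fifth of the day.

A one-hour confidence interval describes that hour alone, so no sample size makes a short null conclusive. Request three 24-hour sessions with infrared lighting, giving 24 toads, since individuals vary widely and more than 16 is advisable. Economize on scoring instead: a position every 15 to 60 minutes barely changes the mean, although borderline effects may lose significance. Leave room to extend the booking if cumulative occupancy has not levelled off.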